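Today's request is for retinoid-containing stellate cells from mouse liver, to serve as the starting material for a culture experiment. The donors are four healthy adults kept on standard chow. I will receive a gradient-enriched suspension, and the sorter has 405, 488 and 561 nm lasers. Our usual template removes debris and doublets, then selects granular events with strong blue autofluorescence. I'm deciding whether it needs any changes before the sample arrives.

I'll keep the usual template and sort on blue fluorescence under 405 nm excitation. The case in which I'd distrust very granular events is a sort of hypertrophied stellate cells from fatty, fibrotic liver. Those cells fluoresce green as well as blue, and the ones with the most side scatter tend to come out opaque, without discrete droplets. For them I would spread scatter out on a linear axis, cap it and take the medium band.

These donors, though, are healthy and on chow. Their stellate cells will be quiescent, with droplets that fluoresce only blue, so the green hypertrophied population that calls for the cap isn't what I'm sorting. A green gate would miss the cells I want, and I have no grounds for importing a ceiling that could throw good ones away.

So I'll exclude debris and doublets, gate the granular, blue-bright population and collect it as normal. I'll take my customary look at a drop under the microscope, count the cells and hand them over for plating.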